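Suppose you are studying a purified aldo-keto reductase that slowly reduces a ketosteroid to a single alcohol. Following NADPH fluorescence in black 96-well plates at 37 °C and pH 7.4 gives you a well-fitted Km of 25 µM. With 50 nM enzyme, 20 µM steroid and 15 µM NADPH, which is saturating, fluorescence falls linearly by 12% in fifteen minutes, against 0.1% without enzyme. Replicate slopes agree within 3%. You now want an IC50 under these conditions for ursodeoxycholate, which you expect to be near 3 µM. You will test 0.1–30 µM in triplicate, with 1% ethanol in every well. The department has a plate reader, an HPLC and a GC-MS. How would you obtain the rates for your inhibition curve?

A 12% fall in 15 µM NADPH is 1.8 µM consumed, or about 9% of your steroid and 36 turnovers per enzyme. That is a reasonable steady-state initial rate. At 90% inhibition you would still see a fall of about 1.2%, twelve times the enzyme-free drift, so the slow reaction leaves enough signal for the range you want.

Ursodeoxycholate is itself a hydroxysteroid, so the enzyme might oxidize it and regenerate NADPH, which would look like inhibition. But that requires NADP+, which starts near zero and must compete with a large excess of NADPH at a pH favoring reduction. I would expect very little recycling. The bile acid also has no ketone to reduce, so it should not consume NADPH.

It is a detergent too, but 30 µM is far below the millimolar concentrations where it forms micelles. It has no chromophore to absorb at 340 or 460 nm, making optical interference unlikely. Nor can 50 nM enzyme appreciably deplete an inhibitor acting near 3 µM.

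The ethanol comes to about 170 mM, enough to consider as either a substrate or a mild inhibitor. Its oxidation faces the same shortage of NADP+, however, and any solvent effect is shared by every well. Warming changes NADPH fluorescence, and the plastic could adsorb some steroid, but your flat blank, linear traces and tight replicates suggest that neither is disturbing the slopes.

HPLC or GC-MS would earn their extra handling if there were several products or if background oxidation rivaled turnover. You have one product and a signal 120 times the blank.

I would therefore use the plate reader as you do now, taking linear slopes over fifteen minutes, subtracting the enzyme-free drift and normalizing to the 1% ethanol control. Include wells with enzyme, NADPH and 30 µM ursodeoxycholate but no steroid, to confirm that the background stays small where your rates are lowest. Then fit the triplicates against log concentration and report the IC50 as applying at 20 µM steroid. I am quite confident that fluorescence will give you a sound curve.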